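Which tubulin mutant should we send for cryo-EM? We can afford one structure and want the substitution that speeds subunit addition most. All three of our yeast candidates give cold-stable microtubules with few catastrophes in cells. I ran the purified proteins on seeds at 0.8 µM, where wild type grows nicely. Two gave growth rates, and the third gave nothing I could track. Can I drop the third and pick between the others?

Keep it for now. It could be your strongest assembler, polymerizing in solution at 0.8 µM, although empty seeds cannot prove that.

Run each pure mutant through dilutions reaching well beneath wild type's growth threshold. Plot rate against concentration wherever growth is measurable, and rank the fitted slopes, which remain comparable without overlapping ranges.

If one never grows, mix it equally with wild type and compare against pure wild type at the same totals, low enough that half cannot support growth. This thinly supported fallback needs repeats, and it can show participation but cannot rank the pure protein.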